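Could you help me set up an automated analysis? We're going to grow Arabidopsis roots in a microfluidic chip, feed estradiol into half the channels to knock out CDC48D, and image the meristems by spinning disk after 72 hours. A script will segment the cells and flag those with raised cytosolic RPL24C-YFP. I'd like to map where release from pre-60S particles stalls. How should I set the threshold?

Your script looks for an increase in RPL24C-YFP, but that fusion's bright cytosolic signal weakens in CDC48D knockout meristems. You would miss affected cells. The weakening is unexplained, and it doesn't exclude retention, as native RPL24C collects in cytosolic 60S fractions from knockout callus.

Load the chip with YFP-NOG1-1 or BUD20-YFP lines instead. Verify CDC48D loss, fix the exposure across channels, subtract background, and flag cytosolic values above the variation in mock roots. Present that map as an indirect readout, and use 60S mass spectrometry for your evidence on RPL24C.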